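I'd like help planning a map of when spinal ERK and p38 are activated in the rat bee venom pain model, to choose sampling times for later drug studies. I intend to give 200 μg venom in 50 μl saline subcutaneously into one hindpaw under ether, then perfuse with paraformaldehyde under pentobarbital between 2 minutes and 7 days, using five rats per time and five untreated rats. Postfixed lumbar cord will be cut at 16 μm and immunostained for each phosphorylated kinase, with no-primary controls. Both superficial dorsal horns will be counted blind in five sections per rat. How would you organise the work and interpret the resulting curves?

I first wonder what the injection does without venom. Puncture and 50 μl of saline can activate dorsal horn ERK, but sparsely and briefly. To explain the curves, they would have to rival an hour or so of venom-driven firing and subsequent inflammation. That seems unlikely, although a few early saline rats would sharpen the onset.

Ether irritates airways and causes stress, while both anaesthetics dampen spinal activity. Those effects are bilateral, so I wouldn't expect them to create an injected-side excess. Pentobarbital also takes minutes to act, so I'd record actual fixation times, particularly for the two-minute group.

The vascular flush allows dephosphorylation, and paraformaldehyde can mask epitopes, but a brief flush and uniform postfixation should preserve a strong response. Sectioning and staining affect both horns alike, and the no-primary controls reveal detection background.

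I'd go ahead, sampling at roughly 2, 10 and 30 minutes, 1, 2 and 6 hours, and 1, 2, 3 and 7 days. I'd mark the side, use L4 to L5, mix times across staining batches, and plot each horn's per-rat mean against untreated values. I expect ipsilateral ERK activation within minutes, followed by decline, with p38 building more slowly and lasting days. I'd read the ipsilateral excess as predominantly venom-driven, remembering that counts measure detectable cells rather than enzyme activity, and that contralateral rises may be real spread. NeuN and Iba1 co-staining would separate neuronal from microglial phases. For drug studies, I'd dose before each rise and sample near its peak.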